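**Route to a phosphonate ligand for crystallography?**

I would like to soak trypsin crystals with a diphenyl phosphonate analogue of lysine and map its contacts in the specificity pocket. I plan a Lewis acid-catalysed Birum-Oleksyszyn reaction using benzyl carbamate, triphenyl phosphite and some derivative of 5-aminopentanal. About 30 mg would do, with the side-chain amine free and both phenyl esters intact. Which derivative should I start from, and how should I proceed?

**Best answer**

Your building block carries a nucleophile and an electrophile at just the spacing for a six-membered ring. Such molecules tend to close on themselves unless the nucleophile stays fully disabled throughout the reaction. Protection that looks complete on paper may therefore fail if the catalyst can partly undo it.

For you, a single Boc leaves an NH that adds to the aldehyde. Two Boc groups appear to solve this, but the condensation then yields 5% or less. The Lewis acid may be removing one of them, although that isn't established. Either choice would leave you with very little to soak.

Carry the nitrogen as an azide. Heat 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours. Extract into ether and wash out inorganic azide before any contact with dichloromethane, acid or copper. Small organic azides can explode, so keep the scale small, use a shield and never distil.

Oxidise with Dess-Martin periodinane to 5-azidopentanal, then condense for 16 hours at room temperature, expecting about 60–70%. The conditions depend on the phosphite, and yours takes catalytic copper(II) triflate in dichloromethane. Finally, stir with polymer-supported triphenylphosphine in THF and water for about 72 hours, filter, and check both esters by NMR.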